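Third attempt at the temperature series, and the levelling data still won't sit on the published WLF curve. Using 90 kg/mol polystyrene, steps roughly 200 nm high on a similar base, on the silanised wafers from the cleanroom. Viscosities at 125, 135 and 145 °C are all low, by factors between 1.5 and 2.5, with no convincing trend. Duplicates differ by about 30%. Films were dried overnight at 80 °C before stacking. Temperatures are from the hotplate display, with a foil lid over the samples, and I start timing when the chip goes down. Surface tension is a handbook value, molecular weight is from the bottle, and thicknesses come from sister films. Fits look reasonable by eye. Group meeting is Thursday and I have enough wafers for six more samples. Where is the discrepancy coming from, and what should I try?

Your levelling is probably working. A roughly constant offset means the temperature dependence agrees with WLF within your scatter, and a factor of two in absolute viscosity is within the uncertainty of your inputs. I'd check these in order:

- The reference and temperature scale are likeliest. About 3 °C gives a twofold change here, and 1 °C could explain your duplicates. Published curves differ by that much, and viscosity goes as molecular weight to the power 3.4, so a 20% mismatch also gives twofold. Check the paper's molecular weight and Tg against your certificate, and measure a dummy chip under the lid with a fine thermocouple. Chips usually run cooler than the display, which would worsen your discrepancy.
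- Slip on the silane has the right sign. A no-slip fit can look good while returning a viscosity low by about 1 + 3b/h, with h about 300 nm here. A slip length b of 50 to 150 nm would explain everything, and bare silicon should remove it. Measure b on your own wafers, since coatings differ and dewetting values can greatly overestimate slip in slow levelling.
- Drying at 80 °C is below Tg and can leave solvent and stress. Anneal both layers at about 130 °C under vacuum for a few hours before stacking, checking for dewetting.
- Thickness enters cubed, so a 10% error gives about 30%. Measure each sample at a scratch afterwards.

Surface tension is too well known to matter, and warm-up time would make viscosities look high.

Run all six samples together at 135 °C on an aluminium block: two as before, two annealed on silane, and two annealed on bare silicon (oxygen plasma will strip the silane). Measure each at three times and take viscosity from the slope of width to the fourth power against time, which removes timing offsets.

If only bare silicon gives higher viscosity, it's slip, so fix viscosity at the silicon value and fit only b on silane. If both annealed pairs rise, it's preparation. If all agree, suspect the reference or temperature, and get rheometry or GPC on your batch.

For Thursday, show the data normalised to 135 °C against the WLF shape, with error bars, and report the absolute offset separately.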